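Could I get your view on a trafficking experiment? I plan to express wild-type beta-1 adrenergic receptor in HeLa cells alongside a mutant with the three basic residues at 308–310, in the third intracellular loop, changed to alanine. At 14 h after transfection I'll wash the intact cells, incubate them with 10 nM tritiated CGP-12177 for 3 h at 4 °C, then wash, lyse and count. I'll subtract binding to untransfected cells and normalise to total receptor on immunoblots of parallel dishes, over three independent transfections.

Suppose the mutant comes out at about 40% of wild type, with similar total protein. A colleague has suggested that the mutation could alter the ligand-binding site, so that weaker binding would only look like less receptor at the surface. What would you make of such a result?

Let's start with what the counts measure. CGP-12177 is hydrophilic, and at 4 °C trafficking has essentially stopped, so we are labelling surface receptors. Our signal is their number multiplied by the fraction occupied, and your colleague is asking whether that fraction has fallen.

We can put rough numbers on this. The wild-type dissociation constant is around 0.3 to 0.5 nM, so 10 nM occupies about 95 to 97% of sites. A fivefold loss of affinity would still leave us at 80% or more. To reach 40% of the wild-type signal with unchanged surface numbers, we would need a constant near 16 nM, a loss of some thirty- to fiftyfold. Three hours at this concentration should also leave room for moderately slower association, and substantial loss during brief cold washes would require much faster dissociation.

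Could these substitutions do that? Residues 308–310 are cytoplasmic, across the membrane from the binding pocket. Changes there can alter G-protein coupling and hence full-agonist affinity, but CGP-12177 behaves as an antagonist at this high-affinity site and is largely indifferent to coupling. We might also imagine misfolded receptor that appears on the blot but cannot bind. However, three alanines in a flexible loop are unlikely to wreck the helical bundle, and badly folded receptor would mostly be retained inside the cell anyway.

So we would read the result as a real reduction in surface receptor, to roughly 40% of wild type, with similar total protein pointing to altered distribution. Weaker binding is an unlikely explanation, and the assay is sound as planned. The three basic residues would be needed for normal surface expression, although this steady-state measurement cannot tell us whether delivery is slower or removal is faster.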